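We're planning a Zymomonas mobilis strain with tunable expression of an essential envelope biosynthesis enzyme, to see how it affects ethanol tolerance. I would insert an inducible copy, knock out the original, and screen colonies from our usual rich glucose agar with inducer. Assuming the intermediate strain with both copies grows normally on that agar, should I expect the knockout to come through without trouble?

Plate the knockout on a second medium alongside your rich agar, starting with the first attempt. A defined glucose medium that supports your parent strain is a sensible choice.

Your intermediate still has the native gene, so its health says little about recovery. Even a healthy finished mutant wouldn't prove that the agar permits construction. Caulobacter strains with engineered expression of the envelope enzyme OpgH can be missed on complex medium, obtained on minimal medium, and then grow well in the complex one. The evidence is slight and nobody knows the reason. I can't say Zymomonas will behave that way, but extra plates cost less than weeks of repeats.

Divide the transformation evenly, keeping inducer and antibiotic the same, and treat a neutral knockout likewise. Incubate long enough for slow growers, then genotype roughly 24 colonies from each medium.

Getting only the neutral knockout calls for checks of complementation and construct toxicity, while getting neither points to the procedure. If rich agar delivers verified mutants at the expected frequency, stay with it. If the defined medium repeatedly does better, build there.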